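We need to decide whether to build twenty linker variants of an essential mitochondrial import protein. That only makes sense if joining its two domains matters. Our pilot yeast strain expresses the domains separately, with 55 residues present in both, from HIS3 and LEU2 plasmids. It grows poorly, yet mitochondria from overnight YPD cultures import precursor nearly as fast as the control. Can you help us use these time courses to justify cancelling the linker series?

Postpone that decision, because those mitochondria may contain rejoined protein. The shared sequence can allow recombination to rebuild the gene, so cells survive without the second plasmid. One night in YPD can enrich them enough to make import look healthier.

Regrow from frozen stock, omitting histidine and leucine from every plate, starter and production flask. Treat a control carrying both markers identically. Reversion rates are poorly known and selection is no guarantee, so blot for both fragments. Judge the linker series only on import rates from preparations without detectable full-length protein.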